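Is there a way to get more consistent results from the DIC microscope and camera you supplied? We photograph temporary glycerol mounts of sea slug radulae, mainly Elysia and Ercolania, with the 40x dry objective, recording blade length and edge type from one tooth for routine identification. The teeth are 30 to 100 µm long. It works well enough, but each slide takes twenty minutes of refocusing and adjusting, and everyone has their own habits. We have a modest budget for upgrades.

Yes, standardise the mounts first, because tilted teeth in deep glycerol are the likeliest cause of all that refocusing.

- Clear away tissue, lay the radula on its side in about 5 µl of glycerol, and use an 18 mm No. 1.5 coverslip.
- Set Köhler illumination each session, then keep the condenser aperture, DIC bias and exposure fixed.
- Orient blades the same way, since DIC contrast is directional.
- Always measure length on the same tooth, such as the newest fully formed one, between agreed endpoints.
- Take one focus series in roughly 1 µm steps instead of hunting for a perfect frame.
- In Elysia, record a smooth edge as unconfirmed, since one radula can mix smooth and denticulate teeth and DIC can miss fine denticles. If an identification depends on it, check every fully formed tooth in both limbs by SEM and use other characters too.

Post a checklist and reference image by the microscope. Buy a stage micrometer if you lack one, and consider motorised focus only if slides still take too long.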